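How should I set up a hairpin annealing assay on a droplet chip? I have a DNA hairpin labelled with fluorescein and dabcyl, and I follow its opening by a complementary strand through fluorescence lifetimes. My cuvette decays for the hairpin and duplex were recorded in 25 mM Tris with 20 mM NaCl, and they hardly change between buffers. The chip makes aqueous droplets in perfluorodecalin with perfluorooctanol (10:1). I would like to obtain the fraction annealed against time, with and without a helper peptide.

The most important change is to raise the NaCl to 150 mM. In this carrier, low salt can distort a labelled hairpin's decay even when salt makes no difference in a cuvette. If you keep your present buffer, the fit may count that distortion as annealing. The droplet interface is implicated, although the mechanism is unresolved.

1. Prepare 1 µM hairpin in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Feed every aqueous inlet with this buffer so that mixing cannot dilute the salt. You should not need aqueous detergent.

2. Record hairpin and duplex decays in both droplets and a cuvette, with and without peptide. Predilute the peptide and DNA before combining them to avoid aggregation.

3. Compare the individual components. As a rough guide, accept differences of 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime. Aim for a shared fit with reduced chi-squared below 1.1.

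4. If the formats disagree, increase salt in both until they converge. The 150 mM figure rests on one hairpin, dye pair and carrier, so yours may differ. Failing that, try a better-passivating surfactant and revalidate. Confirm that the peptide still binds.

5. Check that equilibrated samples give the same decay at several channel positions.

6. Run the reaction, taking time as distance divided by measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, where α is the fraction annealed. Fix both validated references, each with amplitudes summing to one. This assumes that hairpin conformers interconvert much faster than they react.

7. If systematic residuals appear briefly, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across curves. Cross-check with longer stopped-flow traces, since a bright intermediate can pass for product.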